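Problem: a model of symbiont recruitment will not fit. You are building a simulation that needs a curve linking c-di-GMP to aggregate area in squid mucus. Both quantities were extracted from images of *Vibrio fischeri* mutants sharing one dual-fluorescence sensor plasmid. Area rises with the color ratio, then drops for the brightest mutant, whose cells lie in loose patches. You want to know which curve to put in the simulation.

Most people first adjust the segmentation threshold or fit a peaked curve. Neither helps if the sensor has changed how the bacteria gather. The brightest mutant expresses the most reporter and may aggregate poorly in the host despite behaving well in culture. Both coordinates of its point would then be unreliable.

Remake every strain with constitutive GFP alone. Image the GFP and sensor versions in separate squid at the same dose and time. Assign most animals to GFP, and take all areas and counts from them, keeping zeros. Compare size, number and compactness between versions, brightest mutant first. If they differ, use constitutive mCherry to find the outlying construct.

Refit using GFP areas and only the strains whose versions agree, calculating their levels as (responsive − background)/(constitutive − background). Report the other strains' GFP areas separately, with culture and inoculation-seawater readings marked as indirect. Do not extend the curve to them.

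This interference is thinly documented and its cause is unproven. If the drop persists with plain labels, the sensor does not explain it.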